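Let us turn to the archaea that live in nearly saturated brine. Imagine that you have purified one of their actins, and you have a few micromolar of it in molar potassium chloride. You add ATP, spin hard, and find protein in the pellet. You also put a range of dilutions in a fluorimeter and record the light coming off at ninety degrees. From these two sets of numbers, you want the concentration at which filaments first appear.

Pellets arise from whatever sediments, whereas the optical signal requires structures that outshine the background. This kind of actin can pellet and still give a flat trace. If yours does, crowd it with about 17.6% PEG 8000. Incubate the dilutions with MgATP for three hours at 37 °C, read at 315 nanometers, subtract PEG blanks, and find where intensity bends upward. ADP controls should stay near background. That bend should lie near the threshold from pelleting without PEG, but verify this, because our knowledge here comes from one protein.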